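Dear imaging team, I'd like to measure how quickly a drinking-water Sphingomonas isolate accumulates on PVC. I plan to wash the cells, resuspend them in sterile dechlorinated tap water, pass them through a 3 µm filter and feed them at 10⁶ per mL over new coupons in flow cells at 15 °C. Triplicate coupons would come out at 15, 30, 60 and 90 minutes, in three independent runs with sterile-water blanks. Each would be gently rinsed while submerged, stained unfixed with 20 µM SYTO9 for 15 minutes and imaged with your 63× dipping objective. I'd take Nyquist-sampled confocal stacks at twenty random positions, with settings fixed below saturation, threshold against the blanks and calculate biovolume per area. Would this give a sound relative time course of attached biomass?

For a relative time course, we can tolerate a measurement bias provided it is about the same at 15 and 90 minutes. Confocal blur, for example, inflates the volume of a small bacterium, especially axially. That would distort the curve if early coupons held single cells and late ones held thick clumps. However, the filter removes large aggregates, and ninety minutes in tap water at 15 °C allows little growth, so we expect scattered cells with similar inflation throughout.

Staining deserves the same check. Living Gram-negative cells can take up SYTO9 unevenly, and a fixed threshold turns brightness differences into apparent volume differences. Here, though, all cells come from the same washed suspension and receive the same generous staining, with little time to develop a matrix or a very different physiology. Dye depletion is unlikely at such low coverage, and identical scans of fresh fields should give comparable bleaching.

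Then we have the surface. PVC can fluoresce or bind dye, but the blanks share both the plastic and the water, so they represent that background reasonably well. Submerged rinsing and a dipping objective limit the air interfaces that could strip cells. Rinsing may remove more of the newest, loosely held arrivals, but that is part of defining attached biomass. Leaving cells unfixed does not meaningfully extend deposition either, because their supply ends at the rinse.

Could the earliest coupons be too sparse? As a rough estimate, we might see only a few cells per field, depending on flow and sticking efficiency. Twenty fields on each of three coupons should still give a usable total, with empty fields contributing real zeros. That makes the first point noisier without systematically shifting it.

I would go ahead as planned. The remaining risk is mainly imprecision at the earliest time, and I am fairly confident you will get a sound relative time course of rinse-resistant biomass under these flow conditions.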